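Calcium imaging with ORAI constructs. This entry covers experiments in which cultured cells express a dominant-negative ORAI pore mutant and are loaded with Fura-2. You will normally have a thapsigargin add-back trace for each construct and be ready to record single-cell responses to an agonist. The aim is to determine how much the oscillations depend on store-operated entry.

It is customary to treat a flat add-back as proof of full block, but undetectable influx can apparently sustain spikes. That influx is inferred, and outcomes vary: ORAI1-E106Q may spare HEK293 oscillations while largely stopping those of HSG cells. Never omit step 1.

1. Record agonist responses from control, mutant and zero-entry cells (Gd3+ or ORAI triple knockout) together in 2 mm-deep or standard chambers containing 2 mM Ca2+. This shows what complete block looks like.
2. Match mutant expression and titrate agonist until most controls oscillate, so comparisons are fair.
3. Give mutant cells 5 µM Gd3+, because loss of their remaining spikes points to residual entry.
4. End with thapsigargin to link each cell's spiking to its maximal entry.
5. Report frequency among oscillators and per-coverslip fractions of oscillators (repeated spikes returning to baseline), plateaus (at least 25% of the initial peak for five minutes) and nonresponders (at most one spike). Partial block can turn plateaus into oscillations.
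6. After rundown, repeat with 1 mM Gd3+. This blocks entry and extrusion, so restored spiking indicates intact release and reuptake.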